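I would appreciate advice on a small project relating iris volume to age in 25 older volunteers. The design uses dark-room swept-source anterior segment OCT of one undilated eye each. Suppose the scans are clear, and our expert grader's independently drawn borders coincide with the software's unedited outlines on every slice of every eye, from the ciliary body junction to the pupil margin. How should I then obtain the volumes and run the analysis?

Most people would start by exporting the software's volumes, and here that is the right choice.

It goes wrong when the outlines leave tissue out. The CASIA SS-1000 with V.7J.8 routinely trims the root and pupil margin even on clear scans, putting iris volume an average of 7-10% below expert tracing. Good image quality alone would therefore be insufficient. In the case you describe, however, an expert's borders coincide with the automatic ones on every slice, including both ends of the iris. Identical borders enclose identical volumes, so retracing would return the numbers you already have.

Export one iris volume per volunteer, confirm the units and identifiers, and save the outlines alongside the grader's record. Plot volume against age to look for curvature and outliers. If a straight line is reasonable, fit it and report the slope with its confidence interval, which may be wide with 25 people. State the software version and the agreement with your grader in the methods. Use the automatic volumes as they stand, with no editing or added offset.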